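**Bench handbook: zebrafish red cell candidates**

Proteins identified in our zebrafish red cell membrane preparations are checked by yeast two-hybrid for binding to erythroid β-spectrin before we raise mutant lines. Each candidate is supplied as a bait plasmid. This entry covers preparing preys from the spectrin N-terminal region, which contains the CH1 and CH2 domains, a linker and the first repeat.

1. **Locate CH2's first helix by alignment with mammalian β-spectrins.** It can suppress binding, and removing CH1 at the domain boundary leaves it behind.
2. **Clone from just beyond that helix through repeat 1.** Losing it can make an almost invisible interaction strong.
3. **Clone a counterpart that keeps the helix.** Some partners need CH2 whole, and the effect needs confirming in fish spectrin.
4. **Compare both across 0–200 mM 3-aminotriazole, including low doses.** Plain selection can conceal differences.
5. **Check expression, bait point mutants and equivalently cut paralogues.** Partial domains can be unstable or sticky.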